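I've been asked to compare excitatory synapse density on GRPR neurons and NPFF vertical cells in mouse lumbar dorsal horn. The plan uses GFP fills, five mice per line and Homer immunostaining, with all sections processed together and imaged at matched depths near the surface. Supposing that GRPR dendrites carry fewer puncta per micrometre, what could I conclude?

Unequal antibody penetration is the obvious objection, but shared processing and matched depths take care of that.

What bothers me is using one marker across two kinds of cell. Identical handling doesn't guarantee equal sensitivity, and a difference in detection looks exactly like a difference in number. Here the loss falls on the GRPR side, so I could call those cells sparsely innervated when they aren't.

Homer is barely visible at many of their excitatory synapses, for reasons unknown. I couldn't defend the count with well-stained neighbours or undiminished Homer1 mRNA, since both coexist with this failure. I could claim only fewer detectable Homer puncta.

To compare synapses, I'll inject both lines with Cre-dependent PSD95-tagRFP and GFP vectors, at about 5 × 10⁹ and 2.6 × 10⁸ genome copies per 300 nl, and wait roughly 18 days. After checking spine density against fill-only animals, I'll count red puncta within dendrites that express both.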